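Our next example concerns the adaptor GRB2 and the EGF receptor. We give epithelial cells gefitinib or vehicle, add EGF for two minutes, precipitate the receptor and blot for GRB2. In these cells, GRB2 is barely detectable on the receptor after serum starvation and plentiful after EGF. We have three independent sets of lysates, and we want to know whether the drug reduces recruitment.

Ordinarily you would compare the stimulated lanes and look for a weaker band. That can mislead when the stimulus takes a complex apart, as EGF does with calmodulin and KSR1, because blocking release leaves extra complex. But our complex starts out nearly absent, and EGF builds it. There is no release to block, so the ordinary comparison is right. Divide GRB2 by precipitated receptor, set stimulated vehicle to 1, and compare across your three repeats. A lower ratio with gefitinib means less recruitment.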